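Dear student,

The gene regulator YAP1 can glow in the nucleus under a microscope, yet be largely missing from isolated nuclei. It holds chromatin loosely and washes away as cells are broken open. Histones, the customary control, grip tightly and look perfectly normal.

Something similar affects RNA–DNA hybrids in yeast. Antibody capture from purified DNA finds them at a steadily active gene, but can miss them at one just switched on, probably because those hybrids don't withstand extraction. In each case, handling appears to erase the weaker association while a stronger one vouches for the method. Keep that in mind as we turn to your proposal.

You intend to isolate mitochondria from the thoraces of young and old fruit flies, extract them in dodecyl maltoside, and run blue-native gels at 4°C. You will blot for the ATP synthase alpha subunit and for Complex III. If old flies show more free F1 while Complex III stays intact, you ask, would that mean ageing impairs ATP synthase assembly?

Your inference also requires an association to come through handling unchanged. Complex III is your histone, and the attachment of F1 to Fo is your YAP1. The Coomassie G-250 in blue-native gels can sever that attachment, and although I can't say how much it does so in flies, I would suspect it. You could underestimate assembly, perhaps more in old tissue, and report breakage as a failure to build.

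The other two problems call for crosslinking first, but you can simply omit the damaging ingredient. Use high-resolution clear-native PAGE for the age comparison, with Ponceau S in the samples and 0.05% deoxycholate plus 0.02% dodecyl maltoside in the cathode buffer. Run one old-fly extract on a blue gel too, to see whether the dye adds F1. Swapping extraction detergents wouldn't tell you that. Claim an age effect only if it holds without Coomassie.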